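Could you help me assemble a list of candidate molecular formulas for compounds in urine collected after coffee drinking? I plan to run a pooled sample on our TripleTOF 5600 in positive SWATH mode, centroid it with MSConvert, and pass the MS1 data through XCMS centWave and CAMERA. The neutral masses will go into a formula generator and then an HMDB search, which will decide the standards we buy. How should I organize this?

Secure the neutral masses first, since every formula depends on them. CAMERA infers a mass from related ions, and centWave's default prefilter removes most adducts and fragments from data like yours. Most protonated ions remain, so the table looks healthy, yet half or more of the compounds get no mass. In urine, roughly a quarter of known protonated ions disappear too.

1. Pick peaks with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. Switching off that filter matters most.
2. Reduce the correlation cutoff in `groupCorr` so that more partners stay together. The ideal value is unsettled, so inspect groups for unrelated compounds.
3. Confirm that familiar metabolites, such as creatinine and hippuric acid, retain the partners visible in their raw spectra and receive correct masses.
4. Generate formulas from the supported masses. Search unpaired ions separately as provisional [M+H]+.

The effect on false discoveries is still an open question, so view each shortlisted candidate's chromatograms and SWATH fragments, and buy standards for those that hold up.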